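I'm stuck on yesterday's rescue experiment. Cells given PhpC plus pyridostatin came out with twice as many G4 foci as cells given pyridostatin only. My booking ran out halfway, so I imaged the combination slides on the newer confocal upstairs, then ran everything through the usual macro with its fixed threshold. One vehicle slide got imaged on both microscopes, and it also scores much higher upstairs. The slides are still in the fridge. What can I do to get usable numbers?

Reimage all the slides on one microscope in one session. Your vehicle slide shows that the upstairs confocal scores higher on the same sample, so the doubling could be entirely instrumental, and yesterday's numbers can't tell you whether PhpC rescued. Mounted slides kept cold and dark are usually fine for several days, so take the first slot long enough for the whole set.

Either instrument will do. Set the exposure on the slide you expect to be brightest, probably pyridostatin alone, and check that the combination doesn't saturate either. Then lock the objective, laser power, gain, pinhole, pixel size and z-step. Let the slides reach room temperature first, and choose fresh fields in the DAPI channel, as yesterday's may be bleached. Aim for at least 100 cells per condition, collected in two passes through all the slides, so that running out of time still leaves a balanced set.

The macro's threshold only holds for the settings it was built on. Reset it using the new vehicle and pyridostatin images, plus a no-probe slide if you have one, and apply that value throughout. Check whether its size limits are in pixels or microns, and inspect the detected spots on a few cells per condition.

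If the slides have faded, compare each treatment with the vehicle imaged on the same microscope, using a threshold set relative to background. That gives a provisional direction, but I wouldn't publish it or derive a correction factor from one slide, because counts don't scale linearly with brightness. For reportable numbers you would need to repeat the experiment.

Once the images are matched, confirm that pyridostatin exceeds vehicle, then see whether the combination falls back. If it doesn't, repeat with a PhpC-only condition before reading anything into it. With azMultiTASQ on pre-extracted cells, PhpC alone can raise counts, so judge rescue by whether pyridostatin adds fewer foci over PhpC alone than over vehicle.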